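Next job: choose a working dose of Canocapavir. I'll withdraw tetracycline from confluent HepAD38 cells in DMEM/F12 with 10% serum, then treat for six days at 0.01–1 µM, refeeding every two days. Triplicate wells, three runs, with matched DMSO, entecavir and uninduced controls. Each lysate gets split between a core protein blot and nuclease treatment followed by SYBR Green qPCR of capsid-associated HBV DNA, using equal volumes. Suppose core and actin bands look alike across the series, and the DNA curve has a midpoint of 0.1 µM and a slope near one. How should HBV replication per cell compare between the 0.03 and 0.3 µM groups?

Let's start with what the qPCR sees: any HBV sequence that survives the nuclease. Canocapavir modulates capsid assembly so that pregenomic RNA isn't packaged, so we expect less protected DNA while core protein persists in empty capsids. An unchanged core band fits that mechanism.

Could we get the same curve with no antiviral effect at all? Because we load equal volumes, dead or damaged cells would lower the DNA yield. But to explain this curve, we would need to lose about three quarters of the productive cells at 0.3 µM, and actin and core from the same lysate would fall visibly. A general shutdown of expression should also reduce core, which has to accumulate after induction. Blots could hide a modest loss, roughly 20%, but hardly one that large.

What else could supply signal? HepAD38 cells carry integrated HBV DNA, which would amplify if it escaped digestion. That would put a floor under the curve and compress the difference. The uninduced wells measure this floor, and entecavir shows how much signal depends on new DNA synthesis. After six days of induction and a nuclease step, we expect it to be small.

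So we can read the curve as replication per cell. With a slope of one and near-complete maximal inhibition, the fraction remaining is 1/(1 + dose/0.1 µM). That gives about 77% of the DMSO level at 0.03 µM and 25% at 0.3 µM, so replication per cell should be roughly threefold lower at 0.3 µM.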